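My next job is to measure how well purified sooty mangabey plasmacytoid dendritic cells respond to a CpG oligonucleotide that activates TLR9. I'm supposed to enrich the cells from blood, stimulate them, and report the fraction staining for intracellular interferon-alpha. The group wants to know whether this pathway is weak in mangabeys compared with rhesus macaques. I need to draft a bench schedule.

I shouldn't just let the response build. With inactivated SIVmac239, interferon-alpha mRNA in bulk mononuclear cells rises within two hours and fades sooner in mangabeys. That may not hold for purified cells or CpG. Hints that late blocking and slow processing reduce staining are only word of mouth, but both are cheap to avoid.

I'll start with prompt stimulation, 10 µg/ml brefeldin A at two hours, and staining at 18 beside unstimulated wells. In several animals per species, I'll test immediate against four-hour-delayed processing, with two-, four- and eight-hour blocks. I'll call the pathway weak only if fresh cells stay weak at their best timing.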